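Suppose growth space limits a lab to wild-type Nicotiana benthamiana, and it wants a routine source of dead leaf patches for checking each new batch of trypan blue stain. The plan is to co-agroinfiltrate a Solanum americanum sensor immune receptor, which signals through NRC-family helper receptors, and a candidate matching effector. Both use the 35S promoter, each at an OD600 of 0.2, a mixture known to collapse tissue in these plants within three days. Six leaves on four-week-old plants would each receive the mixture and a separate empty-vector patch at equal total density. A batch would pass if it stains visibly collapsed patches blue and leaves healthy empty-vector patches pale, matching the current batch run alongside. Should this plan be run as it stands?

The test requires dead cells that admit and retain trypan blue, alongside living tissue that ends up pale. The mixture is already known to collapse tissue in these plants within three days, so the supply of dead cells is established. Collapse does not show that the candidate effector is recognized, since the receptor might activate the resident NRC helpers unaided, or the effector might be toxic. What matters is whether that uncertainty could change the verdict on a batch.

It could not, because trypan blue marks cells that have lost membrane integrity, whichever protein started the process. The patches are also identified as collapsed by eye before staining, so the dye is not being used to validate itself. Helper knockouts or single-construct patches would explain the death without improving the stain check.

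The living comparison is sound as well. Each empty-vector patch shares a leaf with the mixture and receives the same handling and total OD600 of 0.4. Trouble with the tissue or destaining would also affect the current batch run alongside, whereas a weak or indiscriminate new batch would differ from it. Six leaves provide enough material for such a large visual contrast.

The plan should be run as it stands.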